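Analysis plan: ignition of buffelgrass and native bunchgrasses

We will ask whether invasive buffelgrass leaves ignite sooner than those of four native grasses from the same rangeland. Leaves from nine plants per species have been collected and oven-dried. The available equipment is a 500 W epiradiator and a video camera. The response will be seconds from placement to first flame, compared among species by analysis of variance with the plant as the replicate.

Samples will be held about 1 cm above the disc on wire mesh, where a thermocouple must read 370–400 °C before loading. Direct contact can light fine grass at once, collapsing every delay towards zero and leaving the model nothing to distinguish. The weaker heating should allow approximately 1–4 s. Because support for these settings is thin, preliminary runs must confirm that the fastest material clearly outlasts placement time and the slowest still flames. Height will be adjusted accordingly and then fixed. Before comparing species, we will check that delays do not cluster at our timing limit.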